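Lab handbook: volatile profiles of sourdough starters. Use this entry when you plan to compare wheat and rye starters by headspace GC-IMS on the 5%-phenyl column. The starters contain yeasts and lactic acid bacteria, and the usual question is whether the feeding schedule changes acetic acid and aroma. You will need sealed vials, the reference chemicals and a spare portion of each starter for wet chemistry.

1. Run acetic acid, ethyl acetate and diacetyl in separate vials. An acid standard alone can mislead: on one setup, the other two copy three of its peaks, and hundreds of mg/L of acid can be missed in kefir. Findings vary by lab, even on this column type, and sourdough is a different matrix, so check here.

2. Assay the spare portions and compare similar starters. If those with at least as much acid lack the candidate peaks, tentatively rename only peaks matching an aroma standard.

3. Run one starter with and without added acid, initially doubling the assayed level. Match the pH, because it affects release into the headspace. Peaks that stay flat are not measuring acid, although growing peaks may still overlap.

4. If diacetyl overlaps, heat the drift tube to about 120 °C, within its rating, to move diacetyl to shorter drift times. Repeat all three standards to confirm separation. If either aroma compound still interferes, try a polar column.

5. Accept ordinary matching when the standards separate and the acid responds in starter. Otherwise, enter the wet chemistry value.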